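Seeing nearly normal neuronal pruning in flies with a classic "null" allele of the receptor Draper, a hasty reader would propose a second receptor. But the allele leaves some protein, which probably does the work, since a true null disrupts pruning consistently.

Pichia yeast can likewise mislead. Strong secretors of a methanol-induced protein can stain a membrane fully without methanol, probably because slight expression accumulates and saturates the stain. Both supposed absences seem to be small amounts with large effects.

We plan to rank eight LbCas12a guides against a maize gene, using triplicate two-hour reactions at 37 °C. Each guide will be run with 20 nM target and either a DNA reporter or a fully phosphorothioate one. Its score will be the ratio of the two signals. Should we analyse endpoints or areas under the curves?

Either analysis divides by a presumed blank that nobody has shown to be inert. Residual cutting would be our leftover receptor, and fluorescent fragments would gather like protein on the membrane. The best guides would inflate their own denominators most. Once their DNA reporters were exhausted, they could even score below weaker guides.

Activated LbCas12a can cleave reporters bearing phosphorothioate or 2′-O-methyl throughout. Complete protection calls for locked nucleic acid (LNA) at every position, as scattered LNAs only slow or reposition cuts. The evidence is not unanimous, so test the phosphorothioate and fully LNA reporters at 200 nM, with 50 nM enzyme and an active guide, for three hours. Require the same signal with and without target, and no shorter products on a 20 percent polyacrylamide, 8 M urea gel. Then use the passing reporter as the denominator, with either analysis confined to times before the DNA signal plateaus.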